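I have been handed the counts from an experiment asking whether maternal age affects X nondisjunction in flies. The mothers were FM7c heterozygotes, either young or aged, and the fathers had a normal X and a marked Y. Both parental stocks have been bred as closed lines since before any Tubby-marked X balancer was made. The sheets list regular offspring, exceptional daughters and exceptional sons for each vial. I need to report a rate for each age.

Before calculating, I should consider whether this balancer travels as one chromosome. FM7-A, the Tubby version, does not. Its essential X tip and rDNA are attached to an unmarked fourth, which its males need to survive. That distorts the recovery of X and fourth-chromosome classes, and the piece can linger after outcrossing, so I would avoid that background for this assay.

These mothers carried FM7c, though, and the stocks were closed before FM7-A existed. The piece had no way in, and the evidence against FM7-A does not implicate its relatives. The standard calculation applies.

For each age, I will call the total of exceptional daughters and sons E, and the regular offspring R. Half the zygotes from nondisjunctional eggs are lost because they have three X chromosomes or none, so the rate is 2E/(2E + R). I will get confidence intervals by resampling whole vials, since doubling E adds no observations. Then I will report both rates and their difference, stating that they describe balancer heterozygotes.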